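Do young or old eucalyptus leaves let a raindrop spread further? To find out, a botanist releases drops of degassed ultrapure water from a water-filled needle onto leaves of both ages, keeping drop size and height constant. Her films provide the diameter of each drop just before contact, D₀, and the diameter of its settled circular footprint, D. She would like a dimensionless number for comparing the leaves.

Use the ordinary spreading factor, β = D/D₀. A camera records liquid and enclosed air together, so liquid volume V with air fraction φ gives πD₀³/6 = V/(1 − φ). The liquid alone has diameter Dₗ = (6V/π)^(1/3), and therefore β = (D/Dₗ)(1 − φ)^(1/3).

The last factor lowers the score when pipetted surfactant drops trap bubbles. Degassed pure water from a filled needle brings neither air nor surfactant, so φ is effectively zero and D₀ equals Dₗ. Calculate β for each drop and compare the means for young and old leaves.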